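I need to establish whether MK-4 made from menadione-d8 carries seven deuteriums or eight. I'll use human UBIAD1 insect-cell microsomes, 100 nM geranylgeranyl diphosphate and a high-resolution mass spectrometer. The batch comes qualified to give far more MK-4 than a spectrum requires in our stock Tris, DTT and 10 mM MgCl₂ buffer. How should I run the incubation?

A one-dalton difference might sound hard to call, but this instrument resolves it easily.

Reaching for a stock buffer does mean accepting a supplement that may suit some substrates and impede others. With microsomal UBIAD1, magnesium boosts the geranyl and farnesyl reactions up to 30 mM while cutting MK-4 output, which is greatest with none added. That varies among labs, so anyone measuring rates should check magnesium from zero for each donor, along with pH, in their own preparation.

For it to mislead me, my answer would have to depend on how much product forms. I am reading a mass, with material to spare in this very buffer. Fewer molecules would make a smaller peak at the same position. I'll use the stock buffer, magnesium included, incubate for three hours at 37 °C, extract with hexane and take the spectrum.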